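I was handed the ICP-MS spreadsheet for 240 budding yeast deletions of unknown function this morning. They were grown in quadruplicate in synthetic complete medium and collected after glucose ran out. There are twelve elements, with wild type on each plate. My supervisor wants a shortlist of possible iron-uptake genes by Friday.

Sorting by lowest iron is tempting, but well-fed uptake mutants can keep normal iron and show only raised molybdenum. I'll normalize for biomass and plate, compute (value − reference median) / robust SD, and keep Mo above 3.5. Fe or Cu below −3.5 also qualifies, since either sometimes falls. I'll read high Mo first as possible iron deficiency, including poor copper supply, with mitochondrial trouble next, especially if K and Mn are low. The evidence is slim, so I'll check fet3 and ctr1 controls and try iron and copper rescue.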